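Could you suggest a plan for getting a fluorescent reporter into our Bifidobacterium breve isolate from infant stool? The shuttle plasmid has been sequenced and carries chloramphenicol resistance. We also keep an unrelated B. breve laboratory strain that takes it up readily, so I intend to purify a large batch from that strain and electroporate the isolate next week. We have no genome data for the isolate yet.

Prepare that batch in dam⁻ dcm⁻ E. coli instead. Restriction–modification systems differ within a species, so your laboratory strain may provide no protection. Its methylation can even make transformation worse than with unmethylated DNA, probably by attracting enzymes that cut methylated DNA. Reserve Bifidobacterium donors for cases where they derive from the recipient or have verified matching methylation. How often the penalty occurs is unsettled. To check yours, electroporate one batch of isolate cells with equal amounts of each preparation in triplicate, and adopt the donor only if it wins.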